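In Arabidopsis, mutant anthers can lose nearly all phloroglucinol-HCl staining yet keep roughly normal lignin autofluorescence and open normally. They shed little pollen because most grains abort inside them. Reading the weak stain as an unlignified endothecium that holds the anther shut then gives the wrong cause, so examine anther opening and contents first.

Phloroglucinol mainly detects coniferaldehyde residues. Altered lignin composition is therefore the likely reason for weak staining with retained fluorescence, although fluorescence judged by eye can miss a moderate loss of lignin. Restoring both staining and fertility by complementation does not show that one explains the other, because a gene can affect them independently.

If your mutant stains weakly and sheds little pollen, section anthers at stages 11 to 13 and stain with toluidine blue. Normally the septum is open at stage 12 and the stomium at stage 13. Freshly opened flowers can hold either stage, so judge opening at stage 13. Include all three stages, because pollen numbers can look normal at stage 11 and fall afterwards.

Also apply Alexander stain to intact anthers, running both checks alongside wild type with at least three biological replicates. Open anthers with green, collapsed grains point to abortion, anthers that stay closed with purple grains point to failed dehiscence, and those that stay closed with collapsed grains point to both. Test surviving grains by DAPI staining and germination in vitro, since many can lack the normal three nuclei or fail to germinate.

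For a second view of lignin, clear anthers and image endothecium autofluorescence by confocal microscopy. Excite at 405 nm and collect at 420–530 nm, with identical settings across genotypes. Establishing lignin amount or composition takes chemical analysis.

Before blaming low seed set on pollen alone, put wild-type pollen on mutant and wild-type pistils. Failure to set seed only on the mutant indicates an additional female defect. Reciprocal crosses between heterozygotes and wild type reveal gametophytic defects as significantly fewer than half heterozygous progeny.

This mismatch between staining and opening is known from the pleiotropic null mutant cand1-3 in Col-0, so check before assuming abortion in other mutants or species. Poor endothecium lignification does prevent opening in some secondary wall mutants, and failed dehiscence remains the right diagnosis when anthers stay closed around healthy pollen.

By default, report weak staining as a sign of altered lignin content or composition, and assign the cause of low pollen release from whether the anthers open and what they contain.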